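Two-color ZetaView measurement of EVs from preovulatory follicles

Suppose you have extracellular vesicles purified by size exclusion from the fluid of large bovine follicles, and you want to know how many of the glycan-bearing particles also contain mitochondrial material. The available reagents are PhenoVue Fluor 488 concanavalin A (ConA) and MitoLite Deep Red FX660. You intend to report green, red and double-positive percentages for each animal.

Never combine these two dyes in a master mix. Even where MitoLite alone marks around a fifth of the particles, simultaneous staining leaves few or none detectable in red, and the overlap is missed. The mechanism is unresolved, but adding the dyes in turn gives clear populations in both channels.

1. Prepare separate working solutions of MitoLite, at 1:40 in PBS, and ConA, at 480 nM. These strengths suit follicular fluid EVs on the ZetaView. Titrate each alone if the optics change.

2. From one preparation at about 1 × 10¹⁰ particles/mL in PBS, set out replicate 10 µL aliquots for red only, green only and both dyes. Add a blank of 10 µL PBS. The single stains show what each channel should find, and the blank shows dye background.

3. Add 1 µL of MitoLite to every tube except the green-only ones, which get 1 µL of PBS. Keep them dark at room temperature. This is the step that matters most, because MitoLite needs time with the vesicles before ConA arrives. One hour is a practical default rather than a proven optimum.

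4. Add 1 µL of ConA to every tube except the red-only ones, which get 1 µL of PBS. Do not wash beforehand. Volumes, doses and exposure times now match across tubes.

5. Two hours after the first addition, bring each tube to 1 mL with PBS and measure scatter and both fluorescence channels. Scatter supplies the denominator for each positive fraction.

6. Divide each channel's positive fraction in the double stain by that in its single stain. Ratios from about two thirds to one are typical, so complete recovery cannot be assumed.

7. If a shortfall exceeds replicate variation, regard the double-positive figure as too low, and begin by trying less ConA or a longer MitoLite step. Then run every animal's sample on the chosen schedule, always starting with MitoLite.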